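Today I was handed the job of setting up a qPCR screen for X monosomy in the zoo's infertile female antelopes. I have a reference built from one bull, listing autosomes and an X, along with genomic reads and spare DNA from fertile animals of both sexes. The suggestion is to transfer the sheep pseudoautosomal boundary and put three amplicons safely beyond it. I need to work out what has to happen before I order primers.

First I must plot local female/male read depth along every chromosome, normalising each animal to its autosomes and keeping uncovered positions. The bull's Y could occupy megabases of this "X", or of an autosome, and a sheep boundary won't reveal that. Healthy females would then seem to have deletions.

I want targets with a ratio around two. Wherever females have less than roughly 30% of male depth, I'll suspect Y and confirm with PCR for a male-only product. Real Y can slip past that threshold, so I'll also test my chosen amplicons on the fertile animals.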